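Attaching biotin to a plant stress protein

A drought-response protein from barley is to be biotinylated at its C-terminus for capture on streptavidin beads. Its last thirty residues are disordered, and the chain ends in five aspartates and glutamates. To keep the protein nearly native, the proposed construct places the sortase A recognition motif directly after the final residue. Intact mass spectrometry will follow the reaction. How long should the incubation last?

Change the junction before choosing a time. An acidic run immediately before the motif can leave ligation incomplete for hours, however flexible the tail. Insert one glycine between the run and the motif, and allow about four hours at room temperature for high conversion. If speed outweighs native sequence, use a ten-residue glycine-serine spacer and allow roughly half an hour. These estimates rest on limited evidence with heptamutant sortase and a large excess of partner, so check them by sampling a small reaction with your biotin peptide every 30 minutes.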